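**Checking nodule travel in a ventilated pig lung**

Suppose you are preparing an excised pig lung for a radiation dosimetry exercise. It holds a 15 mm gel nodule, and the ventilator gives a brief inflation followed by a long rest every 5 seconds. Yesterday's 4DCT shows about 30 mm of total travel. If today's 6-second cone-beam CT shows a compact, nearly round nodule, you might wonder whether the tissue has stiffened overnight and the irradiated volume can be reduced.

**Possible fault.** The image may be missing most of the path. In a lung phantom with a solid sphere and large, exhale-weighted motion, a fast scan's contourable envelope can collapse to roughly the sphere alone, losing about two-thirds of the motion volume. Briefly visited positions probably appear in too few projections. Treat this as a risk in pig lung, where a round outline cannot establish stiffening.

**Check.**

1. Leave the ventilator settings alone and take a scan of about 60 seconds. This is the test that matters most, and changing the reconstruction algorithm is no substitute.
2. Register it to the 4DCT on the rigid container, since matching on the nodule could hide a displacement.
3. Contour both cone-beam scans. The phantom recipe is a −600 HU threshold with manual editing at level −375 HU and width 625 HU, so confirm that it separates your gel from the surrounding tissue.
4. Compare both outlines with the 4DCT maximum intensity projection.

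**Action.** If the slow scan restores the long envelope, keep the original volume. If it is also compact, repeat the 4DCT before reducing anything.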